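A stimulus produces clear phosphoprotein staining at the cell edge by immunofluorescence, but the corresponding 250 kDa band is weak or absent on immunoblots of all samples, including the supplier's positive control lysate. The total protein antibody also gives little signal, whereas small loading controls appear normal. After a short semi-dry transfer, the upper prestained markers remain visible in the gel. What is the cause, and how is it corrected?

The cause is almost certainly incomplete transfer of large proteins. The upper markers are still in the gel, and both antibodies fail even on the positive control. Small loading controls look normal because they leave the gel much faster. Coomassie staining of the transferred gel will confirm this.

Rerun the samples on a 6% Tris-glycine or 3 to 8% Tris-acetate gel, and wet transfer to 0.45 µm PVDF at 30 V overnight at 4 °C, or 100 V for two hours with cooling. Use Tris-glycine buffer with methanol reduced to 10% and 0.02 to 0.05% SDS, which helps large proteins leave the gel. If only semi-dry equipment is available, use a thin gel and an extended high molecular weight program.

Before blocking, check that the 250 kDa marker has moved across and that Ponceau shows protein near the top. Block in 5% BSA in TBST, and use a total protein stain to assess loading.

If transfer is good but the band remains weak in the experimental samples alone, lyse directly in SDS buffer with protease and phosphatase inhibitors, since proteins at the cell edge often pellet with the cytoskeleton. Heating at 70 °C for ten minutes limits aggregation. A stimulus-dependent band will then support the imaging, while loss of staining after knockdown is the best test of its specificity.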